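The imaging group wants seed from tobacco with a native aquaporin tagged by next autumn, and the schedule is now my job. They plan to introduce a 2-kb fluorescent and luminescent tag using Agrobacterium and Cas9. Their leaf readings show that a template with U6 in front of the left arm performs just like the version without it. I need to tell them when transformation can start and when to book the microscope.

Most people would drop U6 and transform immediately, or swap in a polymerase II promoter. The first could leave me with no seed, and the second assumes that U6 itself failed. Placed beyond the right arm and facing backward, it might improve insertion severalfold, even with our long tag. That advantage is not established across loci, so I will schedule the extra clone and three independent infiltrations of all three donors, each normalized to the promoterless one. Transformation will start with the winner, and I will count forward to the microscope booking from there.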